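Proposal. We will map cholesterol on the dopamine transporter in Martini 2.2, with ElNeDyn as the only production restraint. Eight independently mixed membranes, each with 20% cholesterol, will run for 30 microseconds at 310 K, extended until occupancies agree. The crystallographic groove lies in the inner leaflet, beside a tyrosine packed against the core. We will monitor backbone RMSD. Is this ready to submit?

Review. Sampling is the usual objection, but running independent membranes to agreement answers it reasonably well.

My concern is that both the restraint and the quality check cover the framework, while the measurement depends on parts attached to it. Those parts can move unnoticed, and repeats of one model can all share the mistake. Here the tyrosine can swing into the membrane and considerably change cholesterol binding while the backbone looks fine. If it obstructs the groove, you could dismiss a real site, although new contacts are also possible.

Before submitting, run a pilot of a few microseconds. For each bulky groove residue, compare the distance from its outermost bead to a core backbone bead with the mapped atomistic structure. If one stays exposed although experimental structures and atomistic simulations keep it inward, restart from the correct orientation and restrain that distance throughout equilibration and production. Confirm the orientation, and report occupancy with and without the restraint.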